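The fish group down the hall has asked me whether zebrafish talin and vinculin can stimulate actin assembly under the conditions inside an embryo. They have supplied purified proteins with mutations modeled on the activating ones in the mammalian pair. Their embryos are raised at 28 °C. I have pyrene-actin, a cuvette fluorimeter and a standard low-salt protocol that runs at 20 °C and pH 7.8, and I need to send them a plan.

Most people would start by topping up the standard buffer with KCl. That imposes the cell's electrostatic screening while omitting the warmth and lower pH that help actin assemble, so real activity could vanish. I need native salt, temperature and pH in the same cuvette. For these embryos that means 28 °C, as the mammalian 37 °C would be another mismatch.

1. I will ask for the best estimates of cytosolic pH and salt at their embryonic stage. My provisional mix is 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, which I will revise to fit.
2. I will bring MOPS buffer to that pH at 28 °C, equilibrate the reagents and take a temperature reading in the liquid.
3. I will test 1.5–2.5 µM actin without additions and dilute it if I cannot resolve a lag.
4. I will record actin with neither protein, with each and with both, varying vinculin over a few micromolar. Fold stimulation is the maximum slope divided by the corresponding actin-only maximum slope.
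5. I will also look for activity at 25 mM KCl, pH 7.8 and 20 °C, where screening is weak. A seeded reaction cannot replace this, because it checks only the actin.
6. Two negatives would send me back to protein quality and activation. The borrowed mutations must actually relieve talin's autoinhibition and open both of vinculin's head-tail contacts.
7. A positive under native conditions earns a KCl titration toward 150 mM with everything else fixed.
8. I will then count filaments by TIRF, test capping separately on about 100 pM spectrin-actin seeds, and add profilin, which may remove much of the nucleation.

I will tell the group that recovery in warm, neutral buffer is known only for one activated protein pair. These runs must show whether the fish proteins behave similarly.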